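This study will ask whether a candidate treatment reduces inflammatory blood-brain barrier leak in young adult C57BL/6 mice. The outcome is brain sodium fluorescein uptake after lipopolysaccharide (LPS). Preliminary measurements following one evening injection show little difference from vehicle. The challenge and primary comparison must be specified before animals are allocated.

We will repeat a lower dose, because raising a single injection from 3 to 5 mg/kg can pass directly from inadequate leak to deaths. Mice will receive 2 mg/kg intraperitoneally, one hour after lights-off, on two consecutive days. Uptake, defined as fluorescein per gram of brain divided by fluorescein per microliter of serum, will be compared between groups 24 hours after the second injection. Because findings vary between laboratories, treatment testing will begin only once a small cohort shows negligible mortality and clear separation from time-matched vehicle controls.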